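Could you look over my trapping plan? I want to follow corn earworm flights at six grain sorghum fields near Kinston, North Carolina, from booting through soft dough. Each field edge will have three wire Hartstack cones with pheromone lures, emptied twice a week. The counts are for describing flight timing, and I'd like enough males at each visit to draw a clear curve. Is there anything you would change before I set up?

The usual approach is to put the cones out bare and trust the lure, but that costs you moths. Males use sight as well as scent, even at night, and at field edges like yours, cones wrapped in white cheesecloth catch more. The gain can be about 1.4-fold, 1.8-fold or fivefold. Nobody has pinned down why it varies, so plan around the smaller figures.

Cover both cone and collector, since covering the collector alone brings no clear benefit. Use cloth that has been dyed, fixed and washed without detergent. Prepare some yellow too, as it can equal or outdo white.

Check the gain during a flight before booting. Lay out at least two blocks, each with a white, a yellow and a bare cone 20 m apart. Rotate positions nightly for six nights, swap lures among traps, and compare each type's share of each night's catch.

If a wrap consistently beats bare wire, fit it to all eighteen traps and keep it through soft dough. Otherwise, run the season bare.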